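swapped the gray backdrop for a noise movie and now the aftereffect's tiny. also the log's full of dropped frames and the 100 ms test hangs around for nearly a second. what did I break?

You most likely broke the timing by generating or uploading noise on every frame. If the test duration is counted in frames, slow drawing stretches it, and a long test lets the aftereffect fade.

Precompute the noise, load it as textures before the trial, and cycle through those. If frames still drop, use smaller textures scaled up or update the noise less often. End the test by elapsed time, and confirm 100 ms from the flip timestamps (six frames at 60 Hz).

Then compare gray, one frozen noise frame and the movie. If timing is clean but the effect stays small with noise, it's probably masking the adaptor, so lower its contrast or keep it clear of the stimulus. Set aside the affected runs, since your other durations may be wrong too.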